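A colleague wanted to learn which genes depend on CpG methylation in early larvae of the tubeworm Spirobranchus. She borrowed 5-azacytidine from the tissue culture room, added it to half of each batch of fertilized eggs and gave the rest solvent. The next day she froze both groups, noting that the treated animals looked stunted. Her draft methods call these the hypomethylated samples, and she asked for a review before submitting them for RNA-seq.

Borrowing a mammalian inhibitor is customary, but in invertebrate embryos cytidine analogs can deform without detectably demethylating. These samples have not yet earned their label. She should hold the RNA-seq and compare her drug with GSK-3484862 (about 5 µM, still unproven in annelids) and zebularine (10–100 µM). In at least three crosses, she should measure the methylated fraction of CpG calls and subtract it from the paired solvent control. The lowest dose giving a repeatable drop, with gastrulation and body plan intact, goes forward. That drop may be slight and should determine replication.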